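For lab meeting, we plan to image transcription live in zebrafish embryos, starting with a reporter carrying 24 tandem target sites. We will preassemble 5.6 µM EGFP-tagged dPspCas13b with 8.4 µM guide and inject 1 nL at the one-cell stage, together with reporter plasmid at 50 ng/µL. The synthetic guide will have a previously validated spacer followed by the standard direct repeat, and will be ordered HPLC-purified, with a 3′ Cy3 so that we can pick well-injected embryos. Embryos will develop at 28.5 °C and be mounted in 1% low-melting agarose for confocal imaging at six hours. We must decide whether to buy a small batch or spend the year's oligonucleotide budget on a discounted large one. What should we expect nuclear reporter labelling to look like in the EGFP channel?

If everything works, we should see one or a few bright spots over diffuse EGFP in a scattered subset of nuclei. Plasmid is inherited mosaically and can form concatemers, so spot number and brightness will vary.

What could spoil that picture? Six hours is well after genome activation, 24 sites should give useful contrast at an active template, and the spacer is validated. The guide is in 1.5-fold excess (8.4/5.6), and spacer followed by repeat is the correct orientation for Cas13b.

That orientation, though, puts our 3′ Cy3 on the end of the direct repeat, the part the protein grips. The dye may be tolerated, and may even protect that end, but it could disturb loading. Meanwhile, the 5′ spacer end has no stated protection, and the guide must last six hours in an embryo. Preassembly should help, but validating a spacer doesn't validate this particular molecule.

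Neither failure would be obvious when we picked embryos. Cy3 fluoresces whether the guide is bound, free or degraded, so we could select beautifully injected embryos and see only diffuse EGFP, perhaps with nucleolar accumulation or aggregates that resemble transcription sites.

We can avoid depending on that chemistry quite cheaply. Let's buy the small batch, together with a small amount of the same guide without dye and with terminal 2′-O-methyl phosphorothioate protection, using a red dextran to mark those injections. We would compare them in one clutch, each with and without reporter plasmid, and count only reporter-dependent foci as success.

For the guide as designed, we should expect mostly diffuse EGFP with weak or inconsistent reporter spots, although that is a low-confidence call and clear labelling is nearly as plausible. The purchasing decision is much firmer, and the large order should wait until one version has labelled nuclei in our own embryos.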